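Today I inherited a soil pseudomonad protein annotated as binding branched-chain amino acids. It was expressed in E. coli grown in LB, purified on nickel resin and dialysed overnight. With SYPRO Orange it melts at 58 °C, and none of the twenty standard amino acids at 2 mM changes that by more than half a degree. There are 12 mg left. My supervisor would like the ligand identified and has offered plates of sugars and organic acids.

I should dialyse this protein four more times, stirring hard in fresh buffer each time, and then rerun the amino acids. The new plates can wait.

Both LB and the cells supply leucine and its relatives, so the pocket may have been filled before lysis. A tight ligand keeps rebinding inside the bag and can easily survive one night. I would have expected 2 mM to produce a shift regardless, but that reasoning can fail: a true ligand may give nothing beforehand and about 10 °C after stripping.

I will test 30 µM protein beside an untreated aliquot, since this behaviour is documented for only a few proteins. A baseline below 58 °C would suggest that something has left. Hits of about 2 °C or more go to calorimetry with their relatives, where I expect one ligand per protein.

If there are none, I will unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, check for a cooperative transition and screen again. Another blank would justify opening my supervisor's plates.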